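A serotonin assay at the end of a rat study is meant to confirm that a chemical lesion worked. In orbitofrontal cortex, however, levels can climb back within about three months, probably as spared neurons regrow their fibres. Lesioned and control animals then look alike, so verification needs an earlier cohort. Evidence of an event can have a shorter life than the experiment.

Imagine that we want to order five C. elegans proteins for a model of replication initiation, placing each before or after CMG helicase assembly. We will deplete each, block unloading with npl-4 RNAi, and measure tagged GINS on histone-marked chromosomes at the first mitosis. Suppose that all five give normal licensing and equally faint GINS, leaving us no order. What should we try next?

Notice how long after initiation we would be asking. Groups that once differed have had time to become indistinguishable, with mitosis as our three-month assay. In the rat a signal returns, whereas here one vanishes: embryos depleted of the activator SLD-2 recruit GINS and later have little, conceivably because inactive CMG is unstable. Placing all five before assembly could be wrong.

Faint mitotic GINS is compatible with either defect, so move the observation forward. We need no separate cohort for each time, since embryos can be filmed alive. Repeat the depletions without npl-4 RNAi, recording from the end of meiosis II, when both defects hold chromosomes condensed longer than in untreated embryos. Where GINS enters the nucleus but stays off those chromosomes, as with cdc-45 RNAi, assign the protein to assembly. Where it stays on them, as with mcm-10 deletion, provisionally assign it to activation and confirm that CDC-45 is bound.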